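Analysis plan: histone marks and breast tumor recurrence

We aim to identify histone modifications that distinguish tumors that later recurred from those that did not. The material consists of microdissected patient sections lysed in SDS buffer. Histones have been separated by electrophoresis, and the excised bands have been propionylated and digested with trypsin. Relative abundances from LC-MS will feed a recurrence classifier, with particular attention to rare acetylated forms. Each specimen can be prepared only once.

The classifier depends on rare forms being detectable, so N-terminal labeling must be settled first. The in-solution phenyl isocyanate (PIC) recipe, 1% stock for 60 minutes, leaves gel-derived peptides partly unlabeled. Their signal divides between two species, and a scarce mark could be scored as absent. We will raise the concentration as well as the time, since extra time alone may not suffice.

Bands will be extracted with 50% and then 100% acetonitrile, without formic acid. Extracts will be reduced below 3 µl, brought to 9 µl with water, and buffered with 1 µl of 1 M triethylammonium bicarbonate. In a fume hood, each will receive **3 µl of fresh 5% (v/v) PIC in acetonitrile, followed by 90 minutes at 37 °C**. We will then add 8 µl of 1% trifluoroacetic acid, dilute, and desalt.

Because these conditions originate from one laboratory, spare tissue will go through first. We will search it with variable N-terminal PIC (+119.0371 Da) and use labeled area divided by labeled plus unlabeled area as a comparative index. Substantial unlabeled signal must be resolved before patient digests are committed.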